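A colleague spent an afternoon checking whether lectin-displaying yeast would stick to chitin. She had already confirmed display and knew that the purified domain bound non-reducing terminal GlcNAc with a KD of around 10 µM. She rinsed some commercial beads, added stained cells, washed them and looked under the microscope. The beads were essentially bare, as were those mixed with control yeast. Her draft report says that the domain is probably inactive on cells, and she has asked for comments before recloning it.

Repeat the assay with beads partially digested by chitinase before changing the construct. This domain cannot grip the middle of a chain, and the single suitable end of each chain may be hidden in crystalline chitin. A cell relying on such weak bonds needs several ends close together. Rinsing creates none, whereas internal cleavage does, and that can make the difference between bare and heavily coated beads.

1. Remove the storage liquid and set aside undigested beads as the comparison.
2. Treat the remainder with a preparation containing both endo- and exochitinases. Conditions have not been validated, so begin with 0.1–1 mg/mL at pH 6 and 25 °C, withdrawing portions after 15, 60 and 240 minutes.
3. Rinse each portion well, because liberated GlcNAc and diacetylchitobiose compete at micromolar levels.
4. Put stained cells in binding medium, adding 10 mM CaCl₂ for a calcium-dependent domain. Combine cells and beads 3:1, pairing both strains with digested and undigested beads.
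5. Dilute 200 µL with 1 mL of medium, invert and leave for two minutes. Invert once more, let the beads sink for ten seconds and draw off the liquid. Perform this wash twice in all.
6. Score attached/(attached + free) in about ten similar fields per condition, noting that it describes only the cells left after washing. Do not mistake small yeast clumps for adhesion. In a spare aliquot, 25 mM EDTA should disperse calcium-dependent ones.
7. Keep the mildest treatment that gives intact beads and a clear difference between strains, and confirm specificity with free GlcNAc.

If only the displaying yeast coat the digested beads, the draft's conclusion should be withdrawn. Success is not assured, since this advice derives from brief assays with one lectin and one bead product, and accessible ends were not measured. If every digest remains bare, check the enzyme's activity and then revisit the construct.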